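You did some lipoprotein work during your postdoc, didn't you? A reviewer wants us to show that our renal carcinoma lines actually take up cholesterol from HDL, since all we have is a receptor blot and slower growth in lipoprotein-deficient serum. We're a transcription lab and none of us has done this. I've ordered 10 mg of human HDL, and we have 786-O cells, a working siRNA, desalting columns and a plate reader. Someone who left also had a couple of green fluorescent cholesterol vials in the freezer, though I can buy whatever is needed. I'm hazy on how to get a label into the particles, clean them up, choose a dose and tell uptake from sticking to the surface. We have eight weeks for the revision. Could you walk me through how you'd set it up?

I'm an AI, so no postdoc, but I'd load the HDL with TopFluor (BODIPY) cholesterol and test whether uptake depends on the receptor, presumably SR-BI. Check those vials, and buy fresh if they're NBD. 22-NBD-cholesterol loads poorly into HDL and can bypass SR-BI, hiding real receptor activity. This varies between systems, so check that your probe responds to knockdown before running repeats.

1. Dry 50 µg probe in glass, add 2 mg HDL protein in 1 mL PBS with 0.3 mM EDTA, and rock overnight at 37°C in darkness.
2. Spin, desalt, filter at 0.22 µm and measure protein. Process a mock without HDL to reveal dye carryover. Refrigerate, never freeze, and use within two weeks.
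3. Give cells lipoprotein-deficient serum overnight. Pilot 10, 25 and 50 µg/mL HDL protein for one, two and four hours in medium with 0.5% fatty-acid-free BSA, choosing conditions where signal is still rising.
4. Compare control siRNA, knockdown, fortyfold excess unlabelled HDL and 4°C incubation, which estimates surface binding.
5. Wash with cold BSA/PBS, then PBS. Lyse in 0.1% SDS, read at about 485/520 nm and normalise to protein. Image parallel wells to confirm internal signal.

Free cholesterol exchanges both ways, so also show net gain by measuring total cholesterol with Amplex Red after 24 hours with unlabelled HDL, with and without knockdown.

Allow two weeks for piloting and three for three independent repeats. If labelling fails or the signal ignores knockdown, commercial DiI-HDL is an accepted proxy for lipid uptake.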